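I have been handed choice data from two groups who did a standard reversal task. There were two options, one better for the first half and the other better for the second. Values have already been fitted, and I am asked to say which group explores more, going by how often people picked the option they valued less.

What would I actually be counting? After reversal, mostly returns to the earlier favourite. A group with stronger habits would then look more exploratory while exploring just as much. I am tempted to wait until the values catch up, but habit may last dozens of trials longer, so that solves nothing.

I will split those picks by direction, keeping the denominators, and check the settled period before reversal, when habit sides with value. If the gap appears only afterwards, and only towards the earlier favourite, I should suspect habit or slow relearning.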